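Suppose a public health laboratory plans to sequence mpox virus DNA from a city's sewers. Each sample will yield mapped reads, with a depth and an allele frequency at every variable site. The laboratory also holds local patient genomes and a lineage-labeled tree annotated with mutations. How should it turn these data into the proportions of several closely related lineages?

Sewage pools individual genomes. If genome h has proportion p(h), and a(h,i) is 1 when it carries allele i and 0 otherwise, the expected frequency is

q(i) = Σ p(h) a(h,i), summed over genomes.

Deeper sites deserve more weight. Given observed frequencies f and depths d, we therefore minimize

Σ d(i) |f(i) − q(i)|, summed over alleles,

with nonnegative proportions totaling one.

Freyja restricts h to lineage roots. For SARS-CoV-2, it misassigns abundance between neighbors despite good depth, likely because real genomes stray from their roots and share neighbors' mutations.

WEPP lets h range over haplotypes selected by placing reads on a complete, current tree. It fits them, merges those under 0.5% into their nearest candidates, adds nearby haplotypes and refits until stable. Lineage totals are summed last.

For mpox, this may beat barcodes. Withhold the patient genomes from the tree and simulate mixtures of them at realistic depth and quality. Compare Freyja, Freyja with 0.5% pruning and refitting, and WEPP, then adopt the simplest accurate one.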